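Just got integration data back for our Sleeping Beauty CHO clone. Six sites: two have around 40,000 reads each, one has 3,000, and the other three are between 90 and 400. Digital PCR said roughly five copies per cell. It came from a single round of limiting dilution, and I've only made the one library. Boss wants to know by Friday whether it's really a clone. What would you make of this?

It could well be a clone, but this library can't establish that. Six sites fits roughly five copies, and junction PCR can be very uneven, so weak sites aren't necessarily rare in the cells. Each junction has its own flank, and small differences in efficiency can compound to a hundredfold over many cycles. I'd consider these explanations in order:

- It's one clone with biased recovery. Repeating the same prep would probably reproduce the bias. A second library from the other transposon end, ideally using sheared DNA and counting unique shear points, should change the ranking, though a real site may show up from only one end.
- It's mixed, or transposition continued after plating. The weak sites would then be in only some cells, and you'd need to reclone.
- The weakest sites are artefacts or carryover. Check their mapping and TA junctions, and look for them in other samples on the run.

For Friday, order junction primers today and run digital PCR for each site, with parental CHO as the negative. Similar abundance at all sites, around one copy per cell, supports a clone, whereas much lower values suggest subpopulations. Check your reference gene's copy number, since CHO is aneuploid. If only two or three sites hold up, a backbone assay may reveal plasmid integration supplying the extra copies.

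Also plate subclones now, with imaging if possible. Finding the same sites in 10 to 20, however weakly some amplify, is stronger evidence and gives you a replacement, but takes a few weeks. Meanwhile, tell your boss it's compatible with a clone but unconfirmed.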